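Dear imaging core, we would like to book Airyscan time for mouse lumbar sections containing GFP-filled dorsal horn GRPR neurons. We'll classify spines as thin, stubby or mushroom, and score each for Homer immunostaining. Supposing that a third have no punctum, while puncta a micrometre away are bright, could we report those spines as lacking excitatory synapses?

Thanks for the details. That claim would turn a missing signal into a missing structure, with other cells serving as the positive control. Neighbours show that a staining procedure worked, but they can't show that it is sensitive enough in your cell type.

Here you would risk calling many innervated spines empty. Homer is often very weak at synapses on GRPR neurons, even where surrounding synapses stain well. Their Homer1 mRNA is normal, and the explanation remains unknown.

Before booking, please prepare GRPR-Cre mice co-injected with a Cre-dependent GFP vector and AAV9-hSyn-flex-PSD95-tagRFP, the latter at about 5 × 10⁹ genome copies per 300 nl. Allow roughly 18 days, leave red free, and stain for glutamatergic boutons in far red. We'll image dendrites expressing both constructs, where most spines should contain a tagged punctum, and score a synapse wherever one faces a bouton.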